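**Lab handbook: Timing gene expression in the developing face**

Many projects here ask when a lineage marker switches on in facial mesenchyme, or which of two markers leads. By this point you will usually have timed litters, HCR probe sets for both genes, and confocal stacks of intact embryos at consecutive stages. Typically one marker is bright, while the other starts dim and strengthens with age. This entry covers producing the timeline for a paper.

A timeline read straight from those stacks may date the dim marker too late and invent a lag between the genes. Fixed whole mounts can miss faint facial expression even with extra probe and clear staining in the trunk. Keep them for anatomy and strong signals, and **date both genes on fresh-frozen sections.**

1. Collect embryos in cold, RNase-free PBS, working fast to protect RNA. Stage by morphology, because littermates differ. Include ages that looked blank, since those are the ones in doubt.
2. Freeze heads unfixed in OCT on dry ice and keep them at −80°C, which preserves them until cutting.
3. Collect consecutive 12–20 µm sections across the entire region on charged slides, because a small domain is easily skipped.
4. Fix slides for about 15 minutes in cold 4% paraformaldehyde to hold RNA in place.
5. Permeabilize in 50%, 70%, 100% and fresh 100% ethanol, five minutes apiece, and rinse in PBS. Leave out protease at first to spare the tissue.
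6. Prehybridize at 37°C for 10–30 minutes, apply both probe sets at 4–16 nM, and complete HCR normally. Tune concentration for contrast in the youngest positive facial tissue, where sensitivity matters most.
7. Put the dim marker in a channel with little autofluorescence, and hold confocal settings constant so that ages are comparable.
8. Accept only signal exceeding no-probe controls in neighboring sections and several embryos, to exclude artifacts. Confirm cell identity by position and other markers.
9. Move to younger embryos until sections are negative, which brackets onset. Otherwise, write "at or before" the youngest age. State the preparation, and call a tie unresolved.

These settings are starting points. Support for the practice is qualitative and limited to one gene in one region. Poor probe access is an unproven explanation, and prefixed sections might also serve. Compare preparations in stage-matched embryos to learn the delay for your gene.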